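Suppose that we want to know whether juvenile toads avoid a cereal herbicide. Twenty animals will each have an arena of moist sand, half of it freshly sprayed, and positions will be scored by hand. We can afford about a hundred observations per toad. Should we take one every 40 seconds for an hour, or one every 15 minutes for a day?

The schedules cost the same but end at different times. Whenever an effect builds gradually, an early finish confuses delay with absence. Some ceramic bone scaffolds, for instance, spare red blood cells for an hour yet burst many by the next day, possibly because they keep releasing ions.

Here the gradual process is the animal's choice of ground. Some toads sit motionless throughout the first hour, so occupancy can average about 50% for a product that they clearly avoid over a day. Such a null is inconclusive, and its confidence interval covers that hour alone.

Choose the second schedule, since sparse scoring costs little and a short window can cost the whole effect. Film for 24 hours, using infrared after dark, and compare the individual occupancies with 50% by a Wilcoxon signed-rank test.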